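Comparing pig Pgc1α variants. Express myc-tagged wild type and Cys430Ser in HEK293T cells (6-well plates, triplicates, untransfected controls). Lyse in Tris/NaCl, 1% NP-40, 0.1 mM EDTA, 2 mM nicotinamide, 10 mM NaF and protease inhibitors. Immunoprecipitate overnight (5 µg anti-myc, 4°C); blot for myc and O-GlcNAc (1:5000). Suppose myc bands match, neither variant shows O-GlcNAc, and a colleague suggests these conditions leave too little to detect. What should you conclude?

Let's start with what the matching myc bands tell us: we recovered similar amounts of each protein. They don't tell us whether we could have seen the sugar, because myc is on every molecule, while O-GlcNAc may occupy a small fraction and its antibodies are comparatively weak.

Now we follow the sugar through the protocol. Nicotinamide protects acetylation and fluoride protects phosphorylation, but nothing inhibits O-GlcNAcase, in culture or in the lysate. That enzyme survives NP-40 and needs no metal, so EDTA won't stop it. Cold slows it, but we give it all night. Could that matter? A heavily modified protein would probably remain visible, but if we start near the detection limit, a modest loss could erase both bands and hide a severalfold difference. We also have no positive control showing that the blot works.

So our colleague's explanation is credible, and the result is inconclusive. We can't say that Pgc1α is unmodified or that Cys430Ser has no effect. We should repeat with roughly 1–10 µM Thiamet-G in the culture, lysis and wash buffers, use more cells, and include OGT coexpression and input lysate as positive controls. If bands appear, we compare O-GlcNAc relative to myc, including cells given inhibitor only at lysis, since boosting modification could mask a basal difference.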